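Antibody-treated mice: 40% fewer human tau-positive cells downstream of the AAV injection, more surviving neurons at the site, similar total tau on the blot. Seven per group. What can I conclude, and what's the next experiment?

You can conclude that treatment is associated with fewer detectable human tau-positive cells downstream and better survival at the injection site, assuming the differences hold with the mouse as the unit. That's encouraging, but because your vector kills neurons, you can't yet tell whether tau or virus reached those cells. With seven per group, the 40% is probably imprecise, so report its confidence interval.

I'd consider these explanations, in this order:

1. The antibody protects donor neurons, so fewer dying terminals release tau or vector. Released vector could transduce downstream cells, which then make their own tau, and might account for the whole signal. This route isn't proven, so check those cells for vector RNA by in situ hybridisation. A clean GFP-only control can't exclude it, even at a higher dose, because its axons stay intact.
2. It intercepts tau passing between living neurons. This predicts that the reduction persists without degeneration.
3. It masks your detection epitope. Restain with an antibody against a distant epitope, and run a secondary-only control to reveal bound treatment antibody.
4. Transduction differed between groups. Check vector RNA at the injection site too.

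The blot doesn't distinguish these. Total tau can include mouse tau and miss changes in the small extracellular or aggregated pools, and similar tau with more surviving neurons could mean less per cell. Reprobe for human tau, and measure insoluble tau or seeding activity if you have tissue left.

Do those checks first, as they need no new mice. Next, compare a GFP vector alone with GFP plus your current tau dose, matching capsid, promoter, total particles and timing. If GFP appears in downstream cell bodies only with degeneration, treat the spread as nonspecific and suspect vector release.

Then repeat with a GFP-2A-tau vector at a dose piloted to cause no neuron or terminal loss, starting with three- and tenfold dilutions of your current dose. Compare antibody with isotype control, randomised and blinded, in about 12 to 15 mice per group, adjusted for your observed variance. Start treatment a week or two after injection so that it can't affect initial transduction, and collect at about eight weeks. Make the primary endpoint human tau-positive, GFP-negative neurons per GFP-positive donor.

If the reduction persists with equal donor numbers and expression, and recipients lack vector RNA, you have good evidence for reduced transfer. If it disappears despite measurable transfer in controls, neuroprotection is the likelier explanation. If controls show no spread, your original signal may have depended on degeneration.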